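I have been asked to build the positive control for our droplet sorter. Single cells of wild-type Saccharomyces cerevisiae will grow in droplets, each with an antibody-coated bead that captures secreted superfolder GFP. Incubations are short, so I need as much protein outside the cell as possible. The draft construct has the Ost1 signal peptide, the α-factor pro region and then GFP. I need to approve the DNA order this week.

What is each part doing for me? With this GFP, the pro region mainly rescues ER entry behind the posttranslational α-factor signal. Ost1 works cotranslationally, so I have nothing to rescue. I would get faster ER exit, but my beads only count what leaves the cell. Although the hybrid does well in Pichia, in our strain it loses more to the vacuole through Vps10 and should give dimmer beads.

I will join Ost1 straight to mature GFP, keeping the signal peptidase site and dropping the pro region, Kex2 site and spacer.

Results differ between labs, so I should check before loading droplets. I will integrate single copies of the direct fusion, the draft and a complete α-factor leader version, then blot cells and medium for amount and product size. If green signal sits inside vacuoles outlined by FM 4-64, I can ask about removing Vps10 domain 1, making sure carboxypeptidase Y stays intracellular.

If we later switch to a red reporter, I must repeat all three, because the winner may change.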